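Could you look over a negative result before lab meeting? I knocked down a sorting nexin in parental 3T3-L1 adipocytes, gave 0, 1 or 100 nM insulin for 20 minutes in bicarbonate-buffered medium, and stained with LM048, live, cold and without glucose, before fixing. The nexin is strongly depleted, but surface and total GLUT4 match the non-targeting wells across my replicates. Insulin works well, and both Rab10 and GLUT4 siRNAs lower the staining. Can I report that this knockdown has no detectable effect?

The usual approach is to compare knockdown with non-targeting wells and take a flat result at face value, which can mislead when the signal comes from an added, tagged GLUT4. Such a reporter can look normal and respond to inhibitors while missing effects of gene depletion on the native protein. That is when you would compare a knockdown panel between reporter and parental cells.

You stained parental cells with LM048, so you have already measured endogenous GLUT4. There is no reporter to qualify, and you can go ahead with the ordinary analysis.

At each insulin dose, divide the knockdown signal by the non-targeting signal from the same experiment. Plot those ratios with confidence intervals across independent replicates, and show total GLUT4 alongside them. Include the GLUT4 siRNA as evidence of staining specificity and Rab10 as evidence that the assay detects a trafficking defect. Then report that, at the depletion you achieved, the nexin knockdown had no detectable effect on surface GLUT4. The intervals will show how large an effect you could have missed.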